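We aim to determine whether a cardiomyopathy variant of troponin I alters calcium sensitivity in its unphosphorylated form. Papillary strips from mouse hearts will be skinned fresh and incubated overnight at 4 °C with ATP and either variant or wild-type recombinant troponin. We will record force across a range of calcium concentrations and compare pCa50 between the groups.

Both groups will be dephosphorylated after exchange, because tissue kinases may phosphorylate the incoming proteins overnight and confound a direct comparison. Once ATP and EGTA are washed out, strips will spend one hour at room temperature in rigor buffer with 1 mM MnCl₂ and 3,000 units/mL lambda phosphatase. Recording will begin directly after three ten-minute rinses in relaxing solution.

The concern rests on limited evidence from rat, so we will examine mouse strips on Phos-tag blots before and after treatment, dropping the step if troponin I phosphorylation is already low in both groups.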